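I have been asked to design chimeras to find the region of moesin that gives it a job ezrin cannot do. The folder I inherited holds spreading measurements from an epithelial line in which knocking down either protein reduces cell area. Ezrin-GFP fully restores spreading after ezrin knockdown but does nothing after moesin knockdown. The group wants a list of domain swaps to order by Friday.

Every swap assumes that ezrin cannot replace moesin, and all I know is that ezrin-GFP didn't. Its self-rescue is no guarantee, even in the same assay. GFP could leave enough activity for ezrin's job and too little for moesin's, and I could spend months mapping whichever region overcomes the tag.

So my first order will be knockdown-resistant, untagged ezrin and moesin, with GFP made separately from each vector. In each knockdown I'll run empty vector, both untagged proteins and the old fusion. I'll compare cell area with unrescued and control cells, and blot for expression so that I don't confuse dose with tagging.

If untagged ezrin restores spreading after moesin loss, it substitutes at that level, and this rescue assay gives me no difference to map. If it fails despite adequate expression and self-rescue, while moesin works, I'll design the chimeras, also untagged.

Evidence on how often tags mislead this way is thin, so the original reading may hold. Friday's list will be marked provisional until I know.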